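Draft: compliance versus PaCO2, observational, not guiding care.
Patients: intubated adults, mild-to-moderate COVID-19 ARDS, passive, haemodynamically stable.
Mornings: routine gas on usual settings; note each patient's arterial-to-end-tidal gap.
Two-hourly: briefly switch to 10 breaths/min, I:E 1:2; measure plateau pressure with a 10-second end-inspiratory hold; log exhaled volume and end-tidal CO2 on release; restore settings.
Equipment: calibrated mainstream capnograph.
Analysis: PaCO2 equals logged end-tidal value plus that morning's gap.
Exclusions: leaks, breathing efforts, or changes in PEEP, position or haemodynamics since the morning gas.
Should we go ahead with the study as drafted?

The morning gap is measured during ordinary breathing, perhaps 20 breaths a minute, whereas your logged value comes from gas held in the lungs for ten seconds. Adding them assumes that the hold leaves the gap unchanged, so it is worth estimating how far CO2 moves in that time.

An adult delivers about 200 mL of CO2 to the lungs each minute, or roughly 33 mL in ten seconds. In an aerated volume of 1.5 to 2 litres, that would add some 12 to 16 mmHg if transfer continued unabated. It actually slows as alveolar gas approaches mixed venous tension, typically about 5 or 6 mmHg above arterial. The hold therefore lasts long enough to bring well-perfused alveoli close to venous levels. It also allows mixing with poorly perfused regions and airway gas, while the slower rate lengthens expiration. All of these tend to raise the end-tidal reading.

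In ARDS the usual gap might be 5 to 15 mmHg, and the manoeuvre could remove much of it or even reverse it. Suppose PaCO2 is 45 and the usual end-tidal value is 35. If the released breath reads 44, your formula gives 54, although the patient was at 45 just beforehand. The body's large CO2 stores mean that a brief interruption changes true arterial tension much less than that. The error could rival the variation you hope to study, and because it depends on lung volume and dead space, it could track compliance and create a spurious relationship.

Calibration cannot help, because the capnograph would be reading that breath correctly. Your exclusions do deal with leaks, effort and the main causes of drift in the gap, and passive, stable patients should give usable plateau pressures. None of that addresses a shift produced by the measurement itself.

I would go ahead only after changing when you record CO2. Log the end-tidal value over several steady breaths on the usual settings, immediately before each switch, and add the morning gap to that. Then perform the hold as drafted, using it only for the mechanics.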